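Dear student,

A retinal biologist would naturally assume that a dividing cell bearing a ganglion neuron marker is a dividing ganglion neuron. Yet in retinal organoids lacking the tumour suppressor RB1, proliferating cone precursors carry that marker too. The neurons seem to multiply even as their share falls.

A marker's reputation covers only the circumstances in which it was examined. Elsewhere, it may lend its target the behaviour of something quite different. Now to your proposal.

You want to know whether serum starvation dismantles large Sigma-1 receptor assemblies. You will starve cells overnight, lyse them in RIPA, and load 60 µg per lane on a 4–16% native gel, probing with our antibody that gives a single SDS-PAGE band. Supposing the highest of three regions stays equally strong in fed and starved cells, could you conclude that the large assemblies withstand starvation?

You would be naming that region on the word of one antibody, outside the format where it earned your trust. Native gels expose different surfaces and complexes, so the change of gel resembles the loss of RB1, and the top band may be your cone precursors. Such a band can be just as strong in cells with no receptor at all. You could be crediting the receptor with the steadiness of background.

Unlike the cone precursors, this impostor is unidentified, so you cannot stain for it. Regard it as probably non-specific, and run knockout lysate beside wild type at 25 and 60 µg. It should fade at the lighter load, but persistence in the knockout is what decides. Give intact cells the antagonist BD-1047, at 2 µM for three hours, to confirm that signal moves from lower protomers to middle oligomers. Then compare fed and starved cells using only those knockout-sensitive regions, dividing the middle by their sum.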